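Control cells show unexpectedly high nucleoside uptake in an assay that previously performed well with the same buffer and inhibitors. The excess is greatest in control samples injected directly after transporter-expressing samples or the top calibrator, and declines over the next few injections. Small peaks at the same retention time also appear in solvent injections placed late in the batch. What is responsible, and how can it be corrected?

This is almost certainly carryover in the LC system, most likely from the autosampler needle or injection valve. Confirm it by injecting the top calibrator followed by three blanks, which should show diminishing peaks.

Replace the needle wash and lengthen the rinse, using a mostly aqueous wash such as 10% methanol with 0.1% formic acid for polar nucleosides. If peaks persist, run the gradient without injecting after a high standard. A peak then suggests the column, which needs a longer flush; otherwise, inspect the needle seat and rotor seal.

Reinject the affected extracts with controls first and blanks after high samples, diluting the strongest if necessary. Aim for blanks below 20% of the lowest calibrator's response. The uptake experiment itself shouldn't need repeating.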